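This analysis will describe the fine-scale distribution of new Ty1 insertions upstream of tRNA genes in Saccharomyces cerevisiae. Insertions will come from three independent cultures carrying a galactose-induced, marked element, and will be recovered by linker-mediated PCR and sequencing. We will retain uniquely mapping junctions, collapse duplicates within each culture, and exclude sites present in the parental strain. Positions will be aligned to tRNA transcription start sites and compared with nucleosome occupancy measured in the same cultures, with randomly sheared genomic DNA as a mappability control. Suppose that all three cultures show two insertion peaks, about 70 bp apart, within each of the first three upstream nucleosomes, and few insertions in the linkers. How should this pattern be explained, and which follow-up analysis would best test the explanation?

I start with what the mapping method assumes. Linker-mediated recovery of insertions was largely worked out for retroviruses in big genomes, where flanks are usually unique and independent events rarely hit the same base. Ty1 targets small, repeat-rich regions, so neither property is assured. Collapsing duplicates could merge real events, but that would flatten peaks rather than create them. Mapping gaps or restriction-site bias could distort individual loci, but would have to recur in register with three successive nucleosomes across many genes to produce this pattern. That is unlikely, and the sheared DNA checks mappability directly.

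I also wonder whether galactose induction changes targeting. It raises the number of events, but uses the same integrase and host machinery. Overloading that machinery should mainly add dispersed insertions, and I see no reason it would invent paired peaks. Occupancy comes from the same cultures, so the chromatin comparison is appropriate too.

That leaves a biological explanation. Integrase binds RNA polymerase III, which brings it near tRNA genes, and nucleosome structure then determines where it inserts. Sites 70 bp apart are nearly one superhelical turn apart, so they lie close together on neighbouring DNA gyres, on the same side of the particle.

I would therefore read this as polymerase III tethering followed by integration at a preferred surface of the nucleosome. The best follow-up is to realign insertions to individual nucleosome dyads, using the centre of the 5 bp target duplication, keeping orientation relative to the tRNA gene, and mapping the positions onto the nucleosome structure. Genes whose nucleosomes sit at different distances from the start site provide the decisive comparison. If I am right, the peaks will move with the dyad and sharpen, possibly revealing a 10 bp periodicity. If they stay at fixed distances from the start site, tether geometry is the better explanation.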